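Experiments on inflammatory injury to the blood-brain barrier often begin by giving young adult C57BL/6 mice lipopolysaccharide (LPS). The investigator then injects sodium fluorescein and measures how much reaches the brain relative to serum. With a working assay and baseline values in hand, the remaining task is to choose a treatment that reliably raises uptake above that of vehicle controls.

The usual approach is to inject once and increase the dose until leak appears, but deaths may begin before the signal becomes useful. A single evening dose of 3 mg/kg does little, whereas 5 mg/kg produces some leak at the cost of animals.

Repeat a lower dose instead. House mice on a 12-hour light/dark cycle and inject E. coli O55:B5 LPS at 2 mg/kg intraperitoneally, under red light, one hour into darkness. Give the same amount the following evening. Assay fluorescein entry 24 hours later, when leak should be consistent and mortality negligible. Timing matters, because morning injections produce little cortical or hippocampal leak.

The regimen rests on limited work in two-month-old males, and findings elsewhere are mixed. Confirm survival and separation from time-matched controls in a small cohort, and do so again for another age, sex, strain or serotype. If the signal is weak, examine lighting, timing and LPS handling before increasing the dose. This model is unsuitable for large tracers such as Evans blue or dextrans.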